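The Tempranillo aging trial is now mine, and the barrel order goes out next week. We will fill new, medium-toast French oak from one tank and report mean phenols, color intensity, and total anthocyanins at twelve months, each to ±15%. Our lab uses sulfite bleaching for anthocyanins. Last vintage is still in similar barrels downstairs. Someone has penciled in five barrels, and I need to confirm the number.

Anthocyanins will drive this order. Estimated by subtraction, their coefficient of variation (CV) among supposedly identical barrels can be 30–50%, against about 3% for my other measures. Using n = (t × CV/15)², with 95% confidence and n − 1 degrees of freedom, I get about 26 barrels at 37%. Five works only near 10% or below.

HPLC and pH-differential CVs can fall within 3–10%, but the evidence is slight and the reason unsettled. Before enlarging the order or giving up anthocyanins, I will run all three assays on individual barrels downstairs and use the chosen assay's CV.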